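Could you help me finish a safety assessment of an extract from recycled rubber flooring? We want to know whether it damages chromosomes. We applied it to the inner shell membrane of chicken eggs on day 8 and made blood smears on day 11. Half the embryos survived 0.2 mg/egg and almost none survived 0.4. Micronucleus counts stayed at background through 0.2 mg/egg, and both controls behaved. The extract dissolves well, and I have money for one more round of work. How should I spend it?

Most people would first try to get more extract in by dosing on days 8, 9 and 10. That can raise the cumulative amount, but it has not been shown to improve detection. Spend the money on a single day-9 application.

Your extract kills day-8 embryos well below 1 mg/egg, so the survivors may have received too little to form extra micronuclei. Benzo[a]pyrene escapes detection in this way. Embryos a day older can tolerate around twice to ten times as much of some compounds.

1. Find the dose limit again, dosing once on day 9. This matters most, because the benefit lies in giving more. Extend beyond 2 mg/egg, ten times your present limit, as solubility permits. Take the highest dose with at least 40% viability, never exceeding 100 mg/egg.
2. Set up at least three doses reaching that limit, plus solvent and positive controls. Allow up to 18 eggs wherever you expect deaths.
3. Collect blood on day 11 as before. Score 1,000 erythrocytes in each of six viable eggs per group.
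4. Convert each egg's count x to √x + √(x+1), then average by group.
5. Check validity against historical values on that scale. The solvent mean must be no higher than its historical mean plus two standard deviations, and the positive control no lower than its own historical mean minus two.
6. Flag any mean above the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test with P < 0.05. Call it positive if the increase exceeds the historical range and is dose-dependent or reproducible.

Experience with day 9 covers few compounds, and the reason for the tolerance is unknown. Your range-finder will show whether this mixture gains any room. If it gains none and counts stay flat, report that toxicity still restricts the conclusion.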